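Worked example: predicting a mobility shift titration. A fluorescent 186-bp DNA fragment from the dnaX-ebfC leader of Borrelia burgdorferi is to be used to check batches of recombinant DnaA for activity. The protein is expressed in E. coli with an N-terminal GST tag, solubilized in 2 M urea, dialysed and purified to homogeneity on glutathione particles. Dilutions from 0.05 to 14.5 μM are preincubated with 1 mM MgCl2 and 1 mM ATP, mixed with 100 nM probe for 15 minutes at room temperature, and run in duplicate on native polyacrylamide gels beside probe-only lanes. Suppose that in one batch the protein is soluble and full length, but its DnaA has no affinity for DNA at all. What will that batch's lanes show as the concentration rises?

Let's begin with what we can see. Only the DNA is fluorescent, so a band moves only if something holds the probe during electrophoresis. Our titration runs from half a protein molecule per probe to about 145, and we have stipulated that the DnaA portion cannot bind. ATP and magnesium may still support its oligomerization, but an oligomer that doesn't hold DNA stays invisible.

Could the GST tag bind instead? To shift even a tenth of the probe at 14.5 µM, it would need an effective dissociation constant of roughly 130 µM or tighter, and the complex would have to survive the run. GST is a slightly acidic enzyme with no DNA-binding domain, and it ordinarily leaves DNA unshifted at micromolar concentrations. Any fleeting contacts should come apart in the gel. Its dimerization can strengthen a partner's existing binding, but here there is none to strengthen.

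What about an E. coli DNA-binding protein that came through the purification? At the top concentration, a tight binder present at a few tenths of a mole percent could shift some probe. However, that much would have to be active DNA-binding protein in a preparation already affinity purified to homogeneity, and nothing here suggests such carryover. We might also wonder about aggregates after urea treatment and dialysis. But the batch is soluble, and a 186 bp fragment is not easily trapped by protein that doesn't stick to it. At worst, we might see a trace in the wells at the highest loads.

So we expect every lane, from 0.05 to 14.5 µM, to look essentially like the probe-only lanes. The free band will stay at the same position and about the same intensity, with no progressive depletion or ladder of shifted complexes. The assay will correctly identify this batch as inactive.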